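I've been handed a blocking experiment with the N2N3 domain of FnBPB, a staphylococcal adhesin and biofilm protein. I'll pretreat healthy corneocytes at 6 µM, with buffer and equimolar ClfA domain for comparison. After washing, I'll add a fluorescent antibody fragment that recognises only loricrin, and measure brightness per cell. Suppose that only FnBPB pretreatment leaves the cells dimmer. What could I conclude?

A general effect of added protein wouldn't explain it, because the ClfA arm has just as much. I do pause over coating cells with something that may associate with itself. Such a coat can recapture whatever carries the same protein and so disguise its own blocking. With FnBPB-bearing bacteria, this domain can give clumps and undiminished counts, possibly for that reason.

Here, though, nothing added after the wash carries FnBPB. My probe recognises only loricrin, so the coat gives it no new place to bind.

I can read the dimming in the ordinary way: bound domain reduces access to that loricrin epitope, either by occupying it or by lying nearby. I'll keep the design, subtract background, and report each donor's signal as a percentage of the buffer value.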